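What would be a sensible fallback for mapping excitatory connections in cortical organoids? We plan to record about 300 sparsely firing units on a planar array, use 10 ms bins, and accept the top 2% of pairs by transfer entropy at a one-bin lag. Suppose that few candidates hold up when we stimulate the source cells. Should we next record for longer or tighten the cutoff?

Best answer: Both options assume that a bigger score means more of what you want. When something else also feeds a score, its extremes can be rich in that other thing, however much data you collect. Brain waves on coarse electrode grids offer an example: intricate waves look faster, probably because averaging cancels their local timing gradients, so the apparently fastest condition may just be the most intricate.

Transfer entropy grows when a spike foretells silence as well as when it foretells firing. In simulations, many leading pairs can be anticorrelated, even among excitatory neurons, and most of those lack a synapse. I would suspect this in organoids too, in which case a tighter cutoff could lose real connections while retaining false ones.

So first plot transfer entropy against lagged correlation and count the negative pairs in your top 2%. If they are rare, look elsewhere. If they are common, discard all negative pairs and rank again, which in simulations can help more than background correction. Real synapses can look negative at the wrong lag, so with precise timing and varied delays, first scan in roughly 1 ms bins and read the sign at each cross-correlation peak. That combination is untested, so try it on simulated trains.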